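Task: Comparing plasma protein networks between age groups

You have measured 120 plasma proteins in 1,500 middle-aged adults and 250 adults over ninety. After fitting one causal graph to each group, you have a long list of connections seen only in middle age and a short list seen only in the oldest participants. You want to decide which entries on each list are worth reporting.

**Likely cause of the uneven lists:** With six times as many people, the middle-aged graph picks up weak connections that may exist in both groups. Cutting that group to 250 for every analysis reduces this bias, but usually loses even more in real middle-age-only connections.

**Remedy:** Give each direction its own resampling scheme. Steps 3 and 4 matter most.

1. Use the same variables, algorithm and settings throughout. PC is a reasonable start at this scale, though it may not finish with thousands of variables.
2. Draw 250 of the oldest participants with replacement, a few hundred times. Fit a graph to each draw, and record the fraction containing each edge as fOld.
3. To find middle-age-only edges, do likewise with draws of 1,500 middle-aged participants, with replacement, giving fFull. Rank by fFull − fOld. This retains the larger group's power.
4. To find oldest-only edges, repeatedly draw 250 middle-aged participants without replacement, giving fMatched. Rank by fOld − fMatched. Matching tends to lower the second term without weakening the first, so AUROC usually holds steady or rises.
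5. Simulate network pairs with 1,500 and 250 observations and realistic densities, effect sizes and distributions. Calculate AUROC and precision-recall area in each direction, for both adjacencies and oriented edges. Compare PC with FGES here too.
6. If false leads are costly, also evaluate fOld − fFull for the oldest-only list, since it can be more precise.
7. Select each cutoff in the simulations, for example at maximum F1, and apply it to your data.

**If results remain poor:** Recruit more people over ninety before enlarging the other group. Having few observations per protein generally worsens performance.

**Limits:** The scores are heuristic, and weak shared edges can still rank as middle-age-only. The guidance rests mainly on sparse linear Gaussian networks with size ratios up to ten. It is untested for hidden confounding or edges that differ only in strength.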